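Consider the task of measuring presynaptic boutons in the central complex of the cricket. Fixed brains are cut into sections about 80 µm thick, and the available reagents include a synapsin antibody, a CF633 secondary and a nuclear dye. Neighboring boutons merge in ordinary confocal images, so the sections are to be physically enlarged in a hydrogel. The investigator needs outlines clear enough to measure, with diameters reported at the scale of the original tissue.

The most important provision is a second antibody staining, placed after digestion and before expansion. Label applied only at the start is partly lost in processing and then diluted by the cube of the linear expansion factor, often leaving outlines too faint to measure. Proteolysis does not necessarily remove all binding sites, and fresh antibodies can recover considerable signal. This adds at least four days.

1. Stain with both antibodies and the nuclear dye. Reserve an unexpanded section from every brain.
2. Anchor overnight in 0.1 mg/ml Acryloyl-X, and polymerize the gel for 2–2.5 hours at 37 °C.
3. Digest overnight at room temperature in 8 U/ml proteinase K, then remove the enzyme with PBS washes.
4. Reapply the primary as in the first round. For synapsin, use 1:50 in PBS containing 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C.
5. Wash, and reapply the secondary at 1:250 in PBS containing 1% goat serum, for two days at 4 °C.
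6. Wash, and expand in six 15-minute changes of water. Delaying the staining until after this step offers no clear advantage.
7. Measure ten nuclei of one cell type in each expanded and reserved section. The ratio of mean diameters, expanded to unexpanded, is E. Divide bouton diameters by this value, since specimens swell unequally.
8. Inspect labeling throughout the depth. Assess distortion by aligning images of one nucleus before and after expansion with a similarity transform, then mapping residual deformation with a B-spline transform.

The benefit rests on qualitative observations in honeybee tissue and should be verified in cricket. Prepare once-stained, fully restained and secondary-only restained gels from one brain, together with a control lacking primary throughout. Compare mean background-subtracted intensity multiplied by E³, at matched settings and depths. Omit the repeat if it contributes only background or a single staining is bright enough.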